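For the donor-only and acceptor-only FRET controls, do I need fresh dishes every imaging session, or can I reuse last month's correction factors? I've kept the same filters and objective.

You can reuse last month's factors, provided a quick check shows that they still hold. Donor bleed-through depends mainly on the fluorophore, filters and detector, so it is usually stable for months. Direct acceptor excitation is more likely to drift, because it depends on the relative intensity of your two excitation bands, which changes as a lamp ages or LEDs are adjusted.

I'd image one donor-only and one acceptor-only dish at your next session. Take 10 to 20 unsaturated cells from each, covering a range of brightness, and subtract background. Plot the FRET channel against the donor channel for donor-only cells, and against the acceptor channel for acceptor-only cells. The slopes are your factors. If they agree with last month's within about 5%, carry on and recheck monthly. An even quicker test is to apply the old factors to these cells, which should give corrected FRET scattered around zero with no trend against brightness.

Keep exposure times, gain and illumination power the same as in the calibration, since changing one channel relative to another changes the factors. Remeasure after a lamp or light guide replacement, realignment, servicing or a switch of fluorescent protein variant. Background still needs measuring every session, ideally with some untransfected cells to show autofluorescence.

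Fresh controls each time are worthwhile if you are measuring weak intermolecular FRET, where the correction can exceed the real signal, or if other users often reconfigure the microscope. I'd also include them for final publication data. If you are only following relative changes in a single-chain ratiometric sensor, occasional checks are plenty.

To save on transfections, freeze aliquots of cells expressing each control and plate them in two spare wells of a chambered coverslip alongside your samples. Fixed slides can reveal instrument drift, but take the actual factors from live cells, because fixation and mounting can alter the fluorescence.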